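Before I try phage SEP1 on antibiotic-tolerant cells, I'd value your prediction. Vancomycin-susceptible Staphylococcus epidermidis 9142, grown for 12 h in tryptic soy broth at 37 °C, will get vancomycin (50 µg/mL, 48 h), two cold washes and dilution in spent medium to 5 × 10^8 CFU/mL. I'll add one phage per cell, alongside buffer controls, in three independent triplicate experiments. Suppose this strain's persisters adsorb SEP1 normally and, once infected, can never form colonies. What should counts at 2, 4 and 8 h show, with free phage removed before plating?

A cell grown for 12 h is entering stationary phase and building little wall, so it can sit out 48 h of vancomycin. A resistant mutant would need to grow at 50 µg/mL in depleted broth and overtake these abundant survivors. That requires several mutations or acquired genes, making it very unlikely here.

The survivor might instead wake once the drug is removed. However, cold washes slow its metabolism and drug-free spent medium offers little food, so it should still be tolerant when the phage arrives.

At 5 × 10^8 cells/mL, encounters come within minutes, and adsorption should be largely complete by 2 h. They are random, so at one phage per cell, each cell has about a 37% chance of escaping the first round. An infected cell is lost from the count whether or not it has lysed, and removing free phage protects the others during plating.

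Buffer controls should therefore stay near 5 × 10^8 CFU/mL, while treated counts should fall to roughly 2 × 10^8 by 2 h, a drop of about 0.4 log. Counts will stay near that level at 4 and 8 h unless infected cells release progeny, in which case they will fall further. Only that deeper fall would suggest phage multiplication.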